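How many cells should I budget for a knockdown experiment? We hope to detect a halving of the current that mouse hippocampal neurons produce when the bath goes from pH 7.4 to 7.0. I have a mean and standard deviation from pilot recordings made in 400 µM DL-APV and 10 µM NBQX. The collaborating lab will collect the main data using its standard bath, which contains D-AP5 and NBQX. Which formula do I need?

**Best answer:** A quick calculation could leave you with too few cells, because your pilot mean is probably inflated. DL-APV contains L-AP5, which boosts the acid-sensing channel ASIC1a around pH 7.0, much as glutamate does. D-AP5 does not. Your collaborators may thus see smaller currents without proportionally smaller noise.

Redo the pilot in 50 µM D-AP5 and 10 µM NBQX. Set pH to within 0.02 of target after adding drugs, wait over a minute between applications, and verify the current with an ASIC blocker. The literature is too thin to justify rescaling your old numbers, though trying both baths on the same cells will reveal the bias.

For 80% power at a two-sided 5% level, you need roughly 16 × (SD/Δ)² cells per group, where Δ is half the new mean. Allow extra for clustering by culture.

If the grant also covers oxygen-glucose deprivation, budget for ASIC-inhibited controls. Even blockers that leave the channel alone can elevate glutamate and worsen ASIC-dependent death, making failed protection ambiguous.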